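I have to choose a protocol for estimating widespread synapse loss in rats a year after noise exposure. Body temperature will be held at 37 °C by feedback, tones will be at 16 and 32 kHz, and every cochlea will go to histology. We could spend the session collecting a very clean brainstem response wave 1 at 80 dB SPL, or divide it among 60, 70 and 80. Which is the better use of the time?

Cooling under anesthesia is the usual worry with long recordings, but feedback heating covers that. What bothers me is staking everything on the most intense probe. A large response can be measured precisely and still say little about partial damage, perhaps because the damage shows most under gentle drive, or because hard drive brings in other sources.

In these rats, a loud tone could recruit fibers far from the patch that we will count. Depleted and well-connected patches would then look too alike, however smooth the traces, and we might dismiss wave 1 as a poor predictor.

That argument can't tell me the best level. What is known comes from one mouse strain with broad loss, where 60 dB SPL predicts counts better than 80 or growth slopes despite varied outer hair cell function, and about as well as the best envelope following response. Rats may have a different optimum, so I'll divide the session.

I'll record 60 first, adding averages until it is measurable in the poorest ears if possible, then take 70 and 80. Each level gets its own regression against counts at the matching frequency. I'll compare errors by repeated ten-fold cross-validation grouped by rat, selecting the level within training folds, and adopt 60 if its advantage holds.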